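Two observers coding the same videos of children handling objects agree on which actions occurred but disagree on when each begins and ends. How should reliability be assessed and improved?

Assess identity and timing separately, since a single score hides where the problem lies. Match the two observers' events and report kappa for the action labels. Then report the median absolute difference in onsets and in offsets, and the percentage falling within a tolerance chosen beforehand, commonly 0.2 to 0.5 seconds for hand actions. If you analyse durations, add an absolute-agreement intraclass correlation on those. GSEQ calculates both event-based kappa and time-unit kappa with a tolerance.

Plot the signed differences too. A consistent lag suggests different definitions, such as one observer starting at the reach and the other at contact. Wide scatter suggests vague boundaries or coding during live playback, and a difference that grows through the video suggests a frame-rate mismatch.

To improve agreement, define each boundary by something visible, such as the first frame of contact and the first frame of release, and specify how long a pause ends a bout, for example one second. Have observers find events at normal speed, then step frame by frame in Datavyu, BORIS or ELAN. Review the worst disagreements together and retest on fresh clips.

Finally, double-code 20 to 25% of the videos independently throughout the study, calculating reliability before any consensus discussion. If some boundaries remain ambiguous, analyse counts or coarser time bins for those actions.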